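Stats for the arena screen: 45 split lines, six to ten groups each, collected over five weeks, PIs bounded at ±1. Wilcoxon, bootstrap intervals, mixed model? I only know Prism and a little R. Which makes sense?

I'd use a simple mixed model, because it handles drift over five weeks and pools variance across lines. Compare each line with an empty split crossed to the same effector, rather than with zero or empty GAL4. Split controls can be attracted to red light, making neutral lines look attractive and hiding mildly aversive ones. Use one PI per group as the replicate. The bounds rarely matter unless many scores lie beyond about ±0.8.

Make a table with columns PI, line and day (the test date), load lme4 and emmeans in R, and run:

```r
d$line <- relevel(factor(d$line), ref = "empty")
m <- lmer(PI ~ line + (1 | day), data = d)
e <- emmeans(m, "line")
summary(contrast(e, "trt.vs.ctrl", adjust = "fdr"))
plot(m)
```

Check that the residual spread is roughly even, and add rig as a fixed effect if you used several. A 5% false discovery rate suits a screen. Ideally controls ran throughout, since no model can separate line from day without overlap. If you have no control, use the screen median as a provisional baseline for choosing lines to retest.

Prism's one-way ANOVA with Dunnett's test is a good, stricter alternative if control PIs look flat across dates. I'd skip Wilcoxon, which has little power at this size after 45 comparisons, and bootstrap intervals, which run too narrow with six groups.

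For the figure, rank lines by mean, show every group with 95% intervals, and mark the control mean. Then retest hits from fresh crosses, with about 16 groups and same-day empty split controls.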